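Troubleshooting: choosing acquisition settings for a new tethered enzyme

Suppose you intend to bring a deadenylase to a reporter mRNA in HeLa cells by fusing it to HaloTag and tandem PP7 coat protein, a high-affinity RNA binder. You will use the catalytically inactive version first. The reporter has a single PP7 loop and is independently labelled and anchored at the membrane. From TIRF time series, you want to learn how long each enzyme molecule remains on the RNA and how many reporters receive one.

Do not choose slow frames or demand unbroken overlap on the strength of the affinity. Without an effector, HaloTagged tandem PP7 coat protein leaves a single loop of anchored mRNA after about 3.6 s on average in U-2 OS cells. If your fusion is similar, those choices could make a working tether look broken. Its dwell in HeLa cells has to be measured.

First, label sparsely, with about 1 nM JFX-646 Halo ligand, and record a pilot with 100 ms exposures. Shorten the interval if typical visits do not cover several frames.

Second, segment each trace into on and off states and collect the on-times. The gaps depend on protein concentration and cannot give affinity alone. They may also conceal visits by unlabelled enzyme.

Third, find out what ends the signal. Check that the RNA is still visible, repeat over an eightfold range of laser power, and image a loop that binds roughly ten times more weakly.

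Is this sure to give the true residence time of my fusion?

No. These settings work for the coat protein without an effector in U-2 OS cells, and your pilot must show whether they suit the fusion. Even when the controls pass, tracking dropouts could clip some visits, so the value is approximate.

Fourth, measure recruitment in different movies. Start with 100 nM ligand, taking 500 ms protein and 300 ms RNA exposures every 2 s for 5 min. Call a reporter positive if it colocalises for at least 8 s at least once, and check that a no-loop reporter scores near zero. Never filter dwell data this way, since only about 11% of visits would survive at a 3.6 s mean.

Finally, decide what to report. If brighter light shortens dwell, turn it down and give a lower bound. If dwell ignores power but drops on the weaker loop, give it as the approximate residence time and base later frame intervals on it.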